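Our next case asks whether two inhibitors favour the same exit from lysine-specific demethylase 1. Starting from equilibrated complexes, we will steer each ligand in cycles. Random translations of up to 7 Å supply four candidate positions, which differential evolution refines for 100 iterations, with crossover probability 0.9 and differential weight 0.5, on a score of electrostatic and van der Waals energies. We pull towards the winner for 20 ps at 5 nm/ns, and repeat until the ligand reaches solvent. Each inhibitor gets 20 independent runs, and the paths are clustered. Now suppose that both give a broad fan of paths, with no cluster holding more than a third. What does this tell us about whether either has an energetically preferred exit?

It tells us very little, because this search could produce a broad fan even if each inhibitor had a strongly preferred exit.

The difficulty is the population of four. Standard differential evolution builds each trial position from three other members, adding a scaled difference between two of them to the third. Four is therefore the bare minimum, and it leaves only six possible mutant vectors for each member. With a weight of 0.5 and high crossover, so small a population tends to contract or stall quickly. Once the candidates have bunched together, their differences are tiny, and the rest of the 100 iterations cannot carry them to another basin.

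We are asking those four points to explore a sphere of roughly 1,400 cubic ångströms, in which steric clashes make the score very rugged. The winner will often be a local minimum near wherever the random starts happened to fall. Each pull then advances the restraint by about 1 Å, and early chance choices can commit the ligand to a different route. The protein walls still exclude some directions, but our 20 runs mix search noise with any real preference. Seeing a fan for both inhibitors is no reassurance, since both went through the same search.

We can test this cheaply by freezing several snapshots and repeating the direction search with different seeds. We then raise the population to perhaps 30–50, or scan a grid, until the best scores and directions are reproducible, and rerun the exits with those settings. If a fan persists, it supports several accessible routes under this score, and free-energy profiles along them can show whether one is favoured. Until then, we cannot say whether either inhibitor prefers an exit, or whether they share one.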